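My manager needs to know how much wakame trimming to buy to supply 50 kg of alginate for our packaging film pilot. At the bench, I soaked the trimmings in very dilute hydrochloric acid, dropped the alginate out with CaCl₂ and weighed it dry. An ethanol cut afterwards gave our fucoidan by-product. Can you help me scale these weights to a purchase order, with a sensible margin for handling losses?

Hold the order, because you could fall severalfold short. After such a mild soak, calcium solids may be mostly non-alginate. Too little is known to guess a margin.

Have both cuts washed, dried, weighed and hydrolysed, with a known alginate as a recovery control, then assayed for fucose and mannuronic and guluronic acids. Your "fucoidan" may contain escaped alginate. Each cut's alginate equals its mass × the corrected total fraction of those two acids × 0.907. Divide the alginate in whichever cuts you will use by the dry trimmings extracted. Divide 50 kg by that ratio for the dry purchase weight, then allow for handling losses.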